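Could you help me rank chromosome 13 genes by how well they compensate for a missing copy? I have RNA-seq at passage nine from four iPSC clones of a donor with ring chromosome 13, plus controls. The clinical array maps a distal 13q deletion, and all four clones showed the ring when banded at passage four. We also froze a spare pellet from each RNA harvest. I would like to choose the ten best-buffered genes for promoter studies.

Most people would first mark genes inside the clinical deletion as single-copy and pick those expressed closest to control levels. That could select genes that simply have two copies again, because iPSCs can discard a ring and duplicate the normal homologue. Rings can also shed or gain large segments while still appearing as rings on banding. Your ranking depends on each clone's dosage at passage nine.

1. Extract DNA from all four pellets, run copy-number arrays with SNP probes, and compare them with the clinical profile. One clone cannot vouch for another.
2. Convert segment log2 ratios with C = 2 × 2^L, using known regions to calibrate compression and noise. Trust these values over the banding.
3. Remove from the ranking any clone with two copies and no heterozygosity along chromosome 13, since it is isodisomic. Check for acquired trisomies too.
4. Call a gene single-copy in a clone only where C fits one. Model intermediate values continuously, and flag gains.
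5. For genes with measured loss, rank by log2(expression relative to controls) − log2(C/2). Consistently positive scores suggest buffering.

Do not infer dosage from these expression levels, because that would make the test circular.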